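Dear colleague,

An assay that needs a second event to reveal the first will overlook cases where only the first occurs. A mild Newcastle disease vaccine vector, for instance, can infect cells while barely changing their appearance. Count it by visible damage in those cells and you underestimate it.

Similarly, some T cells kill tumour cells without measurably dividing, possibly for want of additional stimulation. A screen that scores only division throws these useful cells away, although a direct killing test would find them.

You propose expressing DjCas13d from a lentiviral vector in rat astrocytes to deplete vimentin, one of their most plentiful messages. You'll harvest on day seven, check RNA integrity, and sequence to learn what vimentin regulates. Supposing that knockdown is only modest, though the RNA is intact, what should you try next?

Before raising the dose, consider that intact RNA excludes only one consequence of stray cutting. Like cell damage or division, ribosomal breakdown can be absent while the activity continues. In transfected lines, DjCas13d can distort hundreds of genes against abundant targets, even at modest knockdown. I suspect you could mistake that for vimentin biology, though labs disagree and your system needs its own test.

Move to hfCas13d, which usually matches the knockdown with far less distortion, and improve depletion by trying other guides. Compare both enzymes using an untargeted reporter, watching for loss relative to non-targeting controls. Even if it holds steady, confirm key genes without Cas13.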